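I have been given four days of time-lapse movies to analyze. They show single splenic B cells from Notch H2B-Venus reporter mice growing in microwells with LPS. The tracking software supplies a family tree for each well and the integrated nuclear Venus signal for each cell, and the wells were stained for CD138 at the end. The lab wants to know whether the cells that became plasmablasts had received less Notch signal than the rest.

I could double each final intensity once per mitosis and call that signaling history, but this assumes that only division removes Venus. In these cultures, cells with more CD138 tend to be reporter-low more often even within one generation, so I could wrongly label plasmablasts as unsignaled.

I will first compare Venus-low fractions across CD138 bins at equal division number. Then I will split the families by first-frame brightness. About half of marginal zone cells start dim despite high Hes1, and they appear readier to differentiate, so founders alone might produce a trend.

The movies let me check this. After subtracting background and correcting for bleaching, I will compare each descendant with F0/2^n, where F0 is its founder's signal and n counts its divisions. A shortfall suggests extra loss, and an excess suggests new synthesis. I will drop generations predicted to fall to background.

Before calling any founder unsignaled, I need Hes1 or Dtx1 measurements from sorted dim and bright cells. The evidence is correlative and from one mouse line, so I will not claim a mechanism.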